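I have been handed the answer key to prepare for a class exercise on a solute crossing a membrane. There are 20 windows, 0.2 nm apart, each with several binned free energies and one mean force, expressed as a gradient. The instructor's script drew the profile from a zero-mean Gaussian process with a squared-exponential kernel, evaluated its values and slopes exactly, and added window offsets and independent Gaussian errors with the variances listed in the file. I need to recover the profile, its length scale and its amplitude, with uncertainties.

The main step is setting the noise, and here I will fix it at the listed variances. With molecular trajectories, I would infer one noise variance for histogram values and another for forces, because sampling errors leave out kernel mismatch, numerical error and unmodeled correlations. A fit denied that allowance can collapse its length scale. But this profile came from the very kernel family I am fitting, the evaluations are exact, and the errors are independent with known variances. Extra noise would have nothing to cover.

I will stack the values and gradients in y and build their joint covariance K from k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives. Then C = K + D, where D is the diagonal matrix of supplied variances, plus a tiny jitter for stability.

The offsets are still unknown. I will make a matrix H with one column per window, holding ones for that window's free energies and zeros elsewhere, including all gradient rows. Forming P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹ integrates them out.

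That leaves only ℓ and w to learn. Their logarithms get broad normal priors, scaled to the window spacing and the energy range. My log target is the sum of the log priors and the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. I will run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws, accepting them once R̂ is below 1.01 and effective sample sizes exceed 200.

The key will show the predicted profile averaged over draws. Its covariance is the average conditional covariance plus the covariance of the conditional means.

Finally, I will look for multiple modes or an ℓ far below 0.2 nm, confirm that dropping windows widens the band, and ask for the generating curve so that I can overlay it after aligning the zeros. The ordinary fixed-noise fit is all this exercise needs.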